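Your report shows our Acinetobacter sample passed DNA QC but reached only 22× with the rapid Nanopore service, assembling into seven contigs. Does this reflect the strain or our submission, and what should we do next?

Seven contigs most likely reflects the low depth, which alone doesn't implicate your strain or submission. Rapid barcoding yields vary, and QC can miss inhibitors such as capsular polysaccharide. Acinetobacter insertion sequences can also break assemblies, and some contigs may be complete plasmids.

1. Ask us to check read N50, contig circularity and the other barcodes. If those also underperformed, the run is the likely cause.
2. If N50 is above roughly 5 kb, request a top up to 60 to 100× combined depth.
3. If only your sample underperformed, have the DNA bead cleaned before repeating. Tell us your elution buffer first, since Qiagen EZ1 buffer may inhibit rapid preparation, and simply using less of that eluate can be enough.
4. If reads are short, submit about 1 µg of gently extracted DNA from fresh, washed cells for ligation sequencing.

The current assembly should support identification and preliminary resistance gene screening, but wait before calling SNPs.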